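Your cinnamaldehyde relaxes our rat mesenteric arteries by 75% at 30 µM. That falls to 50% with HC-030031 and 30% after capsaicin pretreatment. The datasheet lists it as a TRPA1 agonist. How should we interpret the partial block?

The partial block suggests that TRPA1 accounts for only part of the relaxation. HC-030031 removes about a third of your response and capsaicin about 60%, which fits TRPA1 on sensory nerves plus another mechanism. The datasheet's agonist label doesn't imply selectivity, as cinnamaldehyde is a reactive compound that can also relax smooth muscle directly, partly by reducing calcium entry.

Capsaicin may do more because it disables the whole nerve ending, whereas HC-030031 is a modestly potent antagonist and may leave some channels active. If you used 10 µM, try 30 µM for 30 minutes, watching for precipitation and changes in tone. Check the desensitization too, by confirming that a second capsaicin challenge does nothing.

Acute capsaicin can also suppress endothelial NO while acetylcholine relaxation looks normal, so 60% may overstate the nerve share. This is less certain in rings than in perfused beds, so check whether capsaicin's effect persists with L-NAME (100 µM) and indomethacin (10 µM) in both groups.

The most informative next experiment is to combine HC-030031 and capsaicin. If relaxation stays near 30%, the TRPA1 component is capsaicin-sensitive, meaning nerves or possibly endothelial NO. A further fall suggests TRPA1 elsewhere, possibly the endothelium, which denuding would test. Relaxation that persists in denuded, desensitized rings contracted with 60 mM KCl supports a direct muscle action. You can check the nerve component independently with 1 µM CGRP(8-37).

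Run full curves, about 1 to 300 µM, with matched precontraction and vehicle controls, since one concentration can't distinguish a rightward shift from a resistant component. Use separate rings because TRPA1 desensitizes, and make cinnamaldehyde fresh in DMSO each day because it oxidizes.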